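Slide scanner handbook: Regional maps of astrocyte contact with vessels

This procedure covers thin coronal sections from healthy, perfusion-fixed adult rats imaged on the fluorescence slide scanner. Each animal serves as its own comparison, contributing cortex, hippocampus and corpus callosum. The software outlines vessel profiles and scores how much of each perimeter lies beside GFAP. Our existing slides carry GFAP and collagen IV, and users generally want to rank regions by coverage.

Outline vessels with a validated label that is independent of collagen IV. Heavily GFAP-wrapped vessels in this tissue often have little or no collagen signal, even after pepsin retrieval, so the software would skip them and understate coverage. Comparing regions within a rat does not remove the error, because regions may lose different shares of their vessels.

1. Confirm that the new label survives processing and marks vessels in GFAP-dense areas. This matters most, because another incomplete label also leaves vessels uncounted. Candidates include an endothelial antibody and a cold-perfused fluorescent dextran–acrylamide cast. In mice, the cast can fill nearly all vessels, whereas injected or perfused tomato lectin may miss about two-fifths of vessel area. That guidance is thinly supported and needs checking in rats.
2. Compare GFAP staining with conventionally fixed controls. Fluorescent gelatin perfusion can make GFAP patchy and reduce its area in mice, which could also depress coverage.
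3. Detect profiles in the independent channel only. Adding outlines from GFAP would make vessel selection depend on the outcome, and lowering the collagen threshold cannot recover unstained walls.
4. On pilot slides from every region, compare the collagen-negative fraction of GFAP-rich and GFAP-poor profiles. Match caliber and depth in the section, since either may affect staining. The dropout is known only qualitatively and may vary with antibody and retrieval.
5. Set the contact distance from the measured gap between the vessel label and clearly apposed processes. Lock it across regions, because changing it changes the score.
6. For each region in each rat, calculate 100 × perimeter within that distance of GFAP / total perimeter. Keep regions paired by animal, since profiles are not independent replicates.
7. Rerun the calculation on collagen-positive profiles. The difference estimates the bias in each region.

For existing two-color slides, give a qualitative description or state that the numbers apply only to collagen-positive vessels. Note staining gaps in the legend, without treating them as absent basement membrane.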